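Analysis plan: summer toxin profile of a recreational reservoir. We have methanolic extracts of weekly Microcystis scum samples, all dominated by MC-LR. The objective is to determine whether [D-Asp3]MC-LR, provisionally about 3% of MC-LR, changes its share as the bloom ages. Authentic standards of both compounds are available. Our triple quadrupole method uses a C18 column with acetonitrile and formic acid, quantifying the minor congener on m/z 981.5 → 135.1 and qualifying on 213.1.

Running the existing method could overstate [D-Asp3]MC-LR and attribute another compound's seasonal trend to it. MC-LR can be accompanied by dmAdda variants, which lack a methyl on the Adda backbone. They share precursor 981.5, can elute within 0.05 min of the target, and yield both 135.1 and 213.1, so retention and ion-ratio checks may pass. Assuming equal response, the fractional overestimate is interferent divided by analyte. If variants amounted to 1% of MC-LR, our result would be about a third too high.

We will therefore use fragments that locate the missing methyl.

1. **Quantification.** We will calibrate on 981.5 → 539.3, qualify on 375.2, and add 599.4 for confirmation. Of the demethylated isomers considered here, only the target gives both 539.3 and 375.2.
2. **Separation.** We will verify resolution from [Dha7]MC-LR, which also gives 539.3. Lacking that standard, we will use MC-LR as its approximate retention marker. The target should elute slightly earlier, and the O-demethylated isomer, which shares 375.2, much earlier.
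3. **Interference monitoring.** From the same precursor, we will record 553.3, 361.2 and 585.3, each shifted by 14 Da from a target fragment. Coincident peaks beneath the target will indicate dmAdda variants.
4. **Sensitivity.** Quantitation limits will be established on the weaker, selective ions, with longer dwell times or more concentrated extracts if necessary.
5. **Cross-check.** We will calculate separate concentrations from 539.3, 375.2 and 135.1 against the authentic standard. The first two should agree, while an excess from 135.1 suggests hidden isomers. This will be done in scum extracts, because spiked blanks cannot expose the problem.
6. **Reporting.** Seasonal ratios will use the 539.3 result. Values resting only on 135.1 will be labeled as summed isomers.

The variants' usual abundance is uncertain, and their assignments rest on high-resolution fragmentation without authentic standards. We will validate the transitions and elution order on our system before analyzing the season.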